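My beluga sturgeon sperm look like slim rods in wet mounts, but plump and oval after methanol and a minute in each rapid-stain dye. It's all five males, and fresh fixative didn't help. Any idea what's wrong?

Your sperm are probably normal and the preparation is swelling them. Slim rods are the right shape for sturgeon, and I'd suspect the dye steps first.

- Diff-Quik-type dyes can swell sturgeon heads even after fixation, which explains why fresh methanol didn't help. Five seconds in each, with a brief rinse and quick drying, should spare the heads but will barely show tails.
- The heads may be distorting as the smear dries, before they meet the fixative. Make thinner smears and dry them promptly under a cool fan.
- Water or an unsuitable diluent may be reaching the milt during smearing. Use dry slides, and dilute only in the male's own seminal plasma or a matched buffer.

You can find the step with one smear. Look at it after drying, after methanol and after each dye, using phase contrast or a partly closed condenser, and see where the rods turn oval.

If it's the dyes, switch to Spermac to see heads and tails together. Fix for 5 minutes in the kit's fixative, dry for 15 minutes at 37°C, then give 1 minute each in A, B and C, washing in tap water after each. That schedule is for Russian sturgeon, so check the first beluga slides against your wet mounts.

If the heads still swell, fix fresh milt about 1:50 in 2% glutaraldehyde in a dilute buffer close to seminal plasma osmolality, working in a fume hood. Examine it as an unstained wet mount under phase contrast, which also shows tails.

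Don't score the oval heads on your existing slides as abnormalities.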